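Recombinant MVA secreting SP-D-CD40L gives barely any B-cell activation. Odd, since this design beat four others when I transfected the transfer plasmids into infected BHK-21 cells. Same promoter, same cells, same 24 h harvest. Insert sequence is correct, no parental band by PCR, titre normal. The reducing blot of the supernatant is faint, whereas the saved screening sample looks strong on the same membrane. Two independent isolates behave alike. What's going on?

Your screen probably overstated what the virus can make. Collagen-containing SP-D fusions can express well from plasmids yet poorly from the vaccinia genome, even with identical cassettes and cells. The mechanism is unknown and the effect unconfirmed in MVA.

1. If your design contains collagen repeats, suspect those first. Build a collagen-free version, even if it screened lower. Keep the N-terminal peptide and coiled coil for multimerisation, with a (GGGS)3 linker before CD40L. Compare both viruses at matched MOI and harvest time, choosing by activity per volume.
2. Early transcripts may be terminating inside the insert. Search the coding strand for T5NT, which the late transcription in plasmid screens ignores. Remove any with silent changes.
3. The promoter may be too weak at genomic copy number. If both designs are faint, try mH5 or a strong synthetic early/late promoter.
4. The protein may be retained, though good secretion in the screen makes this less likely. Try another signal peptide.

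Do the search before rebuilding, then infect at an MOI of 5, with and without 40 µg/ml AraC to block late expression. Blot lysates and supernatants at 6 and 24 h. No full-length product with AraC, despite an early promoter, fits termination. Weak product throughout suggests low output, while a strong lysate with faint supernatant means retention.

Meanwhile, harvest at 48 h, concentrate tenfold and compare with the screening sample on B cells at matched band intensity. Equal activity means you only have a yield problem, and concentrating may tide you over.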